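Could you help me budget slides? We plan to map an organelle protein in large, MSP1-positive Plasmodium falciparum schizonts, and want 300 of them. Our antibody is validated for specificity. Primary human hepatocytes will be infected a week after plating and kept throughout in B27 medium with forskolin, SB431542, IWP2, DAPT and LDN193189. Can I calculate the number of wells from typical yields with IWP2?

Cross-reactivity is the common worry in localisation work, but your validation deals with it. Your arithmetic, though, credits a mixture with the performance of one member. A compound acting among others meets an altered cell, and its benefit may vanish there.

IWP2 alone gives larger schizonts with more MSP1. Your five-compound medium, for unknown reasons, does no better than B27 alone and probably gives fewer, smaller schizonts. You would likely run out of slides well short of 300.

Settle the medium before the budget. This cocktail keeps hepatocytes differentiated and contains three individually useful compounds, yet neither fact predicts parasite growth, so pick one additive for your endpoint. For size and MSP1, use 0.5 µM IWP2 in serum-free Williams' E with B27. Start the day after plating, refresh daily, and resume after the three-hour inoculation. Count suitable schizonts in pilot wells on days five and seven, then divide 300 by the yield per well.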